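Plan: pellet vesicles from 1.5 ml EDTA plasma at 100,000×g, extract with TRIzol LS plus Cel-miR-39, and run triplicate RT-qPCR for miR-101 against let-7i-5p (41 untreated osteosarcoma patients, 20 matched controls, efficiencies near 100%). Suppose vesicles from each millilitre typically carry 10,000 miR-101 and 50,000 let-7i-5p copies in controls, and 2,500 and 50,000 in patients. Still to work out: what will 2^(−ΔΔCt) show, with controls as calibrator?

The obvious reading is that patients will show a quarter of the control level. In controls, miR-101 is fivefold less abundant than let-7i-5p, so with doubling in each cycle its ΔCt is about 2.32. In patients it is twentyfold less abundant, giving a ΔCt of about 4.32. Any fixed offset between the two assays cancels on subtraction, leaving a ΔΔCt of 2 and a 2^(−ΔΔCt) of 0.25.

What could undo this is a reference that changes with disease. If let-7i-5p doubled in patients, the result would be 0.125 and would exaggerate the fall. If it dropped fourfold along with miR-101, the result would be 1 and would hide it. Either requires a difference in let-7i-5p between the groups, and here both have 50,000 copies per millilitre. Variation between individuals will widen the scatter, but there is no group shift to bias the comparison. The same plasma volume goes into every preparation, and Cel-miR-39 will flag poor extractions or inhibited reactions.

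The amounts are also workable. A typical patient sample contains about 3,750 miR-101 copies in 1.5 ml. Even if only roughly 1–5% reached each well after losses and splitting, that would be about 40–190 copies, enough to resolve a two-cycle difference with triplicates and groups of 41 and 20. Losses shared by the two microRNAs cancel in their ratio.

I'll average the triplicates, calculate each person's ΔCt, subtract the mean control ΔCt and compare the groups on the ΔCt scale before converting to fold change.

The straightforward reading holds. Controls will have a geometric mean of 1 and patients will centre on about 0.25, reflecting a real fourfold, or 75%, reduction in vesicle-associated miR-101 per millilitre of plasma.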